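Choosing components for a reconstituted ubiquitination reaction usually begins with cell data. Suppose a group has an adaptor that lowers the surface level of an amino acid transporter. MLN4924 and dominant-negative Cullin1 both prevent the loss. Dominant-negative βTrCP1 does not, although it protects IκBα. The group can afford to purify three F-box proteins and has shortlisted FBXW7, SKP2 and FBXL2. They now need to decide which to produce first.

Purification should wait, because the shortlist may omit the right protein. The data implicate an SCF ligase without excluding βTrCP. Its dominant negative can leave a dependent target unrescued however much is transfected, and protection of IκBα offers no assurance about the transporter.

Base the choice on cells lacking both βTrCP paralogs. Make them with CRISPR, confirm all alleles by sequencing, and derive one stable line expressing βTrCP1 and another expressing βTrCP2. In these and the parental cells, calculate activity as transporter signal without adaptor divided by signal with it.

If activity drops toward one in the knockout, purify whichever paralog brings it back. Picking one for convenience is risky, since an adaptor can favor one, as HIV-1 Vpu favors βTrCP2. Run a ligase-binding mutant of the adaptor alongside, if available. It should match wild type in the knockout and lag behind after restoration, although loss of other binding partners can leave a gap throughout.

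Return to the original shortlist if downregulation survives the verified knockout while a known dependent target is rescued. Either way, direct ubiquitination still needs biochemical testing.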